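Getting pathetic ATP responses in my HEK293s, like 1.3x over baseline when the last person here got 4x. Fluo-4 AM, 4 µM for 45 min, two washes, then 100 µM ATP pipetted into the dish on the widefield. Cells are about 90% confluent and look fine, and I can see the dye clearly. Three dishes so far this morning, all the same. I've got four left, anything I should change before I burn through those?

Change the loading first. Resting Fluo-4 should be fairly dim, so clearly visible cells suggest a high baseline from excess dye or stress, and you don't mention a rest after washing. If the remaining dishes aren't loaded, try one at 2 µM for 30 minutes at room temperature. Either way, wash gently and leave it for 20 minutes in HEPES-buffered saline with calcium and no phenol red or serum. That lets the dye de-esterify and the receptors recover from ATP released during washing.

While it rests, subtract a cell-free background from this morning's recordings and check individual cell peaks. Background alone can turn 4x into 1.3x. Check for saturated pixels too.

Next I'd suspect the ATP or its delivery. Make it fresh from a neutralized stock, and gently add an equal volume of 200 µM so it mixes quickly. Record at one or two frames per second with low illumination, starting 30 seconds beforehand, because the peak is brief.

Finish that dish with 5 µM ionomycin before using the other three. A big rise after a weak ATP response points to the ATP or receptors, so try 100 µM carbachol on the next dish, and thaw earlier-passage cells if that fails too. If ionomycin is also weak, the problem is dye, background or high resting calcium, so reload from a fresh aliquot.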